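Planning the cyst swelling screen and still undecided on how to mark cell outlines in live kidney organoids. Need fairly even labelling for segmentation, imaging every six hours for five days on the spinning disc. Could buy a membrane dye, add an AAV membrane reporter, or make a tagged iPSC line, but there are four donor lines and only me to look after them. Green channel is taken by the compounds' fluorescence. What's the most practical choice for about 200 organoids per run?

I'd buy a far-red dye and keep it in the medium throughout. An AAV reporter is a reasonable second choice, but brightness varies between cells, and four tagged lines would cost you months.

Conventional membrane dyes such as CellMask Deep Red internalise within hours, so my first choice would be SPY650-FastAct or SiR-actin, which outline cells through their cortical actin. Expect the apical surface to be brightest.

Run one pilot plate first:

1. Try SiR-actin at 50 and 100 nM, and FastAct at 1:1,000 and 1:3,000. Load overnight and replenish at every feed.
2. Leave out the verapamil often suggested to boost staining, because it can alter cyst growth.
3. Image with the 640 nm laser at low power, starting with 2 to 3 µm steps. Expect useful outlines in roughly the outer 50 µm.
4. Run the full five days and test segmentation at both ends, in all four donors.
5. Compare swelling with unstained organoids, with and without 10 µM forskolin, since actin probes can affect tissue mechanics. Include compound-only wells to check for far-red signal.

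Use the lowest concentration that segments reliably. If labelling fails or changes swelling, track cyst area in brightfield, which is often enough for a primary screen, and stain fixed hits for cell outlines. If you need live outlines, try a red membrane reporter in AAV6, which can label much of a kidney organoid where AAV2 and AAV9 label little. Add 10⁵ genomes per cell three days ahead, and check cyst lining coverage and swelling. A safe-harbour membrane reporter in one donor is worthwhile only if you later need to track individual cells.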